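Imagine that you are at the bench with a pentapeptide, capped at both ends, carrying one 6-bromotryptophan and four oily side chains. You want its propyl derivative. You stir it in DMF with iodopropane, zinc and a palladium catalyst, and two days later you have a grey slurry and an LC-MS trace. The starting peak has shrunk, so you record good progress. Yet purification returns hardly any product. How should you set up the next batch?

Think about what that grey zinc was hiding. Had the peptide ever dissolved? Oily peptides often remain partly solid in neat DMF, and with that come slow coupling and replacement of bromine by hydrogen. Some of your apparent progress was probably debromination.

You may want to turn up the heat, but change the liquid instead. Take three parts anhydrous DMF and two parts anhydrous DMSO, and watch the peptide dissolve before any metal goes in. Why not all DMSO? The reaction survives it, but you generally get more product with DMF in the majority. DMSO may be tying up the metals, although that is unproven.

Degas, then couple under argon with four equivalents of iodide, 4.4 of dry activated zinc and 10 mol% Pd(amphos)2Cl2, stirring vigorously at 40 °C for a day or two.

This time, measure three peaks at 220 nm: product, bromide and the species 78 Da below the bromide. That last one should stay under a tenth. The evidence behind the ratio is slim, so test three to one as well.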